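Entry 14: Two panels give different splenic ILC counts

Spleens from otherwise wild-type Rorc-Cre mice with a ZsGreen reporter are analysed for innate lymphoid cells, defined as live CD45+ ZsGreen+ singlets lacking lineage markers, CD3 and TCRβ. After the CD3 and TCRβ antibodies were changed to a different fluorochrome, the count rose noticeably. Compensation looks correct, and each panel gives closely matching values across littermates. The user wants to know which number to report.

Add CD5, preferably in an unshared channel, and exclude the cells that express it before trusting either count. Reporter-labelled αβ T cells far outnumber ILCs and can downregulate CD3 and TCRβ at once, so small changes in resolution alter how many slip through. They stay CD5-high. Both panels may be affected, however well littermates agree, as such cells can form roughly 40 to 80% of the gate.

1. Stain fresh cells and apply the existing gates.
2. Define CD5 positivity with a fluorescence-minus-one control and T cells from that spleen.
3. Find the positive fraction, f, per animal, and report the original count × (1 − f) together with the CD5 plot.
4. If doubt remains, sort both fractions for Trac and Trdc quantitative PCR against αβ T, γδ T and non-T controls. High Trac supports T cell identity.

The quoted range is based on few data and must not replace your own measurement. Report archived samples lacking CD5 by phenotype only, stating that many of the cells may be T cells.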